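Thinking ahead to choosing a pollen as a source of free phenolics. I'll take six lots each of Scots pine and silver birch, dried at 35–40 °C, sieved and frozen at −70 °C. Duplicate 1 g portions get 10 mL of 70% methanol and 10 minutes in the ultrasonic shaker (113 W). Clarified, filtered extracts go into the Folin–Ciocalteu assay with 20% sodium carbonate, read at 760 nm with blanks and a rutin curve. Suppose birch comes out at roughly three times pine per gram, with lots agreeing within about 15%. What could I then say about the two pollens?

I first wonder whether ten minutes is enough, since pollen walls are tough and this treatment may leave many grains intact. But free phenolics don't require the wall to be broken. Many sit in the surface coat, and small soluble molecules can leave through the apertures or thin wall regions once 70% methanol has disrupted the membranes. Across grains tens of micrometres wide, that should take roughly seconds to minutes. Pine's air sacs make it buoyant, but this solvent wets it far better than water does. To explain the whole gap, recovery from pine would have to be only a third of that from birch across all six lots. A modest difference is plausible, but one that large is unlikely.

I also have to remember that Folin–Ciocalteu measures reducing capacity, so ascorbate, some amino acids and sugars can contribute, and individual phenolics respond differently from rutin. Most protein stays behind in this solvent, though, and sugars respond weakly. These effects could shift the exact ratio, but I wouldn't expect them to erase a threefold difference. They mainly determine the units I should use.

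I could therefore say that these birch lots yield about three times as much extractable, Folin-reactive free phenolic material as the pine lots, in rutin equivalents per gram of dried pollen under this extraction. The gap is far beyond the 15% variation between lots, so I'd choose birch as the source. That conclusion doesn't extend to wall-bound phenolics or identify the compounds present.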